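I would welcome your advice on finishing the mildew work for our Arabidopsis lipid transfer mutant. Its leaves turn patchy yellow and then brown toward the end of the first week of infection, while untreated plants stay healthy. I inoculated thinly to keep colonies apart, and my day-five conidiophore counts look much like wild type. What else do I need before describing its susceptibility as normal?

You need a heavier inoculation and a later count. Thin inoculum can delay the browning, so your fungus probably had living cells to feed on right up to harvest. Any resistance accompanying the lesions could have been missed.

Give three-week-old mutant and wild-type plants about 100 conidia/mm² together, checking the dose on agar-coated coverslips. At seven days, or about three days after lesions emerge, stain one leaf from each of at least ten plants per genotype with trypan blue. Count mature conidiophores in five random 0.16 mm² fields, even where these are dead or bare. Colonies will have merged, so divide each leaf's total by 0.8 mm². Plants are your replicates, and the inoculation needs an independent repeat.

Keep uninoculated controls, and run 1 conidium/mm² alongside for early hyphal growth and day-five colony counts. A deficit confined to the heavy, late assay suggests late-acting resistance, without proving that necrosis causes it. These settings have a narrow evidence base, so check with photographs that lesions came well before harvest before calling susceptibility normal.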